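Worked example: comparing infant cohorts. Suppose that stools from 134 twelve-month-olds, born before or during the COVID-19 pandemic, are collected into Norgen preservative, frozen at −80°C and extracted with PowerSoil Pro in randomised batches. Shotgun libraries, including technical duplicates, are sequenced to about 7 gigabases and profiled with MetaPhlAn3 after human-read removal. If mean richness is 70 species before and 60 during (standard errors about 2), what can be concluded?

I get a difference of 10 species with a standard error of about 2.8, giving a 95% interval of roughly 4 to 16, so sampling noise is an unlikely explanation.

Could DNA from the preservative, kits or handling account for it? It would have to add about ten detectable species preferentially to the earlier group. Stool at twelve months contains so much bacterial DNA that reagent traces should rarely reach MetaPhlAn3's detection threshold. Randomised extraction also spreads kit contamination across both groups, and even a change of preservative lot would contribute too little DNA to matter.

I also wonder about storage, since the earlier samples were probably frozen for longer. Preserved DNA at −80°C is stable, however, and degradation would more plausibly reduce their richness than increase it.

I conclude that infants born during the pandemic had about 10 fewer detectable gut species at twelve months, roughly 14% lower richness, and that this is probably a real biological difference between the cohorts. The comparison does not identify the cause, since social contact, feeding, antibiotics and recruitment could all have differed, and it does not show harm to health.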